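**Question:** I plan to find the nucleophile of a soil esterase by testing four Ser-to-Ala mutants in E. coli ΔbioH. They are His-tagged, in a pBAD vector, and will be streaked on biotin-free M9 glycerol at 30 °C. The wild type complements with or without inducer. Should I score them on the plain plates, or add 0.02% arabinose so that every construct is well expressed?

**Best answer:** You are counting on a single substitution to behave like a missing gene. Small lesions often leave a little function, and a little can look like plenty when the protein is abundant or the task undemanding. Fly geneticists know this from a supposed null of the receptor Draper. It still makes some protein, which is probably why neurons are pruned almost normally, whereas a true null disrupts pruning.

You would have both abundance and an easy task. E. coli needs only a few hundred biotin molecules per cell, and that much arabinose raises expression about 50-fold. Even the mutant lacking its nucleophile could grow, and you would cross the right serine off your list.

So let the plates without arabinose decide. Use M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids, your antibiotic and 0.1 U/mL avidin to bind stray biotin. Check that the wild type grows well and the empty vector doesn't. Streak everything on 0.02% arabinose too, and on biotin without avidin to confirm viability. A mutant that grows without biotin only when induced is a strong candidate for the nucleophile, and one that fails either way also stays on the list.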